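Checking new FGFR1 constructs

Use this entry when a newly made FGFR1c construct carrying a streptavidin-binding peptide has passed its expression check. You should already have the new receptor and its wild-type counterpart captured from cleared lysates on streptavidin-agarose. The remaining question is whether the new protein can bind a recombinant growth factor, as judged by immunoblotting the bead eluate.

A ligand band includes protein held by the resin as well as protein held by the receptor.

1. Choose FGF2, although it is more basic, because FGF1 can adsorb strongly to streptavidin-agarose and mimic receptor binding.
2. Add 5 µg to each sample and to matched empty beads, which reveal the resin's contribution.
3. After one hour at 4°C, remove loose ligand with buffer containing 0.3% Nonidet P-40, then PBS.
4. Elute and blot. Accept the run only if wild type greatly exceeds empty beads, since this recipe is not widely validated.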